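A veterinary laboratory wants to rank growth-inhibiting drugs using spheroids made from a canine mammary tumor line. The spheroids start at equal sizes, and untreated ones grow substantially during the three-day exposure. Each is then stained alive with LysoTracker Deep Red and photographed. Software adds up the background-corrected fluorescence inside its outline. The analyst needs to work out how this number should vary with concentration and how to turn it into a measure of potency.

Begin with the sum itself. Total fluorescence F equals area A times mean intensity I. Relative to vehicle, F/F₀ = (A/A₀) × (I/I₀).

Predicting a rise from lysosomal stress considers only I. However, the dye accumulates in the living outer layers, whose extent depends on spheroid size. Arrest leaves A well below A₀ while raising I only slightly. If area were halved, intensity would have to double merely to hold the total steady. Thus F falls before cells die.

At lethal doses, dye-retaining tissue is lost and I falls as well. Both effects point downward, giving one sigmoid when they overlap and two steps when they are separated. ATP also scales with living tissue, so the curves should run together.

It follows that the analyst should normalize totals to vehicle, fit a decline, and rank drugs by the midpoints of comparable phases.

The assumption that I rises little has limited support and may fail with long exposures or lysosome-directed drugs. Check it in canine cells by measuring ATP in the same wells, looking for EC50 agreement within about twofold.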